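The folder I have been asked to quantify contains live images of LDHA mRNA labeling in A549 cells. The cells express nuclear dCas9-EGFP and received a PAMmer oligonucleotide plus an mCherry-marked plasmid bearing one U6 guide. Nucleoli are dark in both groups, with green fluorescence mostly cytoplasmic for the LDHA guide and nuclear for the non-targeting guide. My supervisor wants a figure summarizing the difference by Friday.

I should keep this construct and quantify the images as usual. Extra cassettes and reduced dCas9 help when protein outstrips guide, which typically shows as bright nucleoli and little cytoplasmic labeling. Here the nucleoli are dark and relocation is strong, so one cassette evidently suffices in this setup.

For roughly 100 mCherry-positive cells in each group, I'll subtract background from the cytoplasmic and nuclear means, divide the former by the latter, and plot both distributions. I'll describe the result as guide-dependent relocation until smFISH confirms that the signal marks LDHA.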